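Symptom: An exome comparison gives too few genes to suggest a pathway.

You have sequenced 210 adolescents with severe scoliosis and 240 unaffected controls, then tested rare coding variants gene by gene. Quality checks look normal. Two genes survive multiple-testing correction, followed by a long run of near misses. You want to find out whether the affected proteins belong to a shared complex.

At this sample size, many causal genes lie just below the significance line, mixed with null genes. HotNet2 uses connectivity to sift them, but seldom recovers a gene you left unheated.

**Fix:** Compute Benjamini–Hochberg q-values across all tested genes, then count the network genes with q < 0.5. If there are at least 20, use them. Otherwise, which is the common outcome, use the 20 network genes with the lowest p-values. Set their heat to −log p and all remaining heats to zero. Report the output at all four δ edge thresholds.

**Avoid:** Supplying only your two hits leaves nothing to discover, and the software may refuse so short a list. Expanding to 50 or 100 admits null genes that connect by chance, so over half the output may be wrong. A bend in the local false discovery rate curve is an unreliable place to cut.

**Verify:** This rule rests on simulations, so compare against full reruns with shuffled case labels. Expect little benefit if the causal genes do not interact, and list strong isolated hits separately.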